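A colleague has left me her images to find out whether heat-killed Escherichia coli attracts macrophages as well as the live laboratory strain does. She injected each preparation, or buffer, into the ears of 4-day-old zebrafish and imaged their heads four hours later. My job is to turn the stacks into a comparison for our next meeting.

The age matters here. With Mycobacterium marinum, macrophages enter the vesicle at 3 days but tend to gather around it at 4, so an empty ear need not mean a weak attractant. That evidence is qualitative, and I must check where cells sit with E. coli. I will count the interior plus a fixed band, ending where macrophage density in live-injected fish falls to buffer levels. Then I will subtract the mean buffer total from each preparation's mean total. For interior-only scoring, I would repeat the injections at 3 days.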